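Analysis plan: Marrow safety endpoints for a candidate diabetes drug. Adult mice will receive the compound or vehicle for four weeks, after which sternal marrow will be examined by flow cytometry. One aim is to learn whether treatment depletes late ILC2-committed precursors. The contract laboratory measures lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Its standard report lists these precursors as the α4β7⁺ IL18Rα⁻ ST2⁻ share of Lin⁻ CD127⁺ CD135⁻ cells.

The report's α4β7⁺ IL18Rα⁻ definition is the reverse of this stage's phenotype, so real depletion could go unseen. In mouse marrow, α4β7 decreases when IL17RB emerges, whereas IL18Rα is retained until after ST2 is expressed. The laboratory will instead report viable single Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, regardless of α4β7 intensity. Support for this definition is limited, and treatment could alter the markers. Each group will therefore have fluorescence-minus-one controls and an overlay to verify that these cells carry less α4β7 than uncommitted progenitors.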